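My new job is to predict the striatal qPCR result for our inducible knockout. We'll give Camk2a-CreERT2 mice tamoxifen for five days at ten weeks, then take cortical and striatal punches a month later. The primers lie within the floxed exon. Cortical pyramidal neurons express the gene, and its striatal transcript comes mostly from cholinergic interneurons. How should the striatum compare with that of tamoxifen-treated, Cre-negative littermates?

I'm tempted to write "unchanged", but that would trust a broad description of a driver to hold for a very rare cell. Recombination in such cells hardly alters the look of a labeled section. Induction limits when the enzyme works, but even modest expression during that window can remove a gene for good.

Under 2% of the neurons in my punch supply most of the transcript. If they recombine, the signal will fall steeply, and I might mistake that for a downstream response to cortical deletion.

I know that Camk2a drivers aren't always limited to projection neurons. The BAC iCre line recombines in roughly 80% of these interneurons, enough to leave only 10–20% of positive nuclei for an efficiently deleted gene like ours. Our line is different, so I can suspect a fall but can't give its size. I'll put a reporter cross through the same tamoxifen schedule and measure r, the labeled fraction of choline acetyltransferase (ChAT)-positive cells. If they supply nearly all the transcript, about 1 − r should remain. Because loci differ, I'll also reserve knockout sections to score our protein within ChAT-positive cells and count those cells separately.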